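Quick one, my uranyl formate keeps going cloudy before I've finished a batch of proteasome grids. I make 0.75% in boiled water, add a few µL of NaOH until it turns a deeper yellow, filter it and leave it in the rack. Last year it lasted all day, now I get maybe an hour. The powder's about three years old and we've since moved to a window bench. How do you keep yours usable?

My bet is the window. Uranyl formate is light sensitive, and daylight and warmth both speed its precipitation. Wrap the tube in foil and keep it capped somewhere cool, away from the sun.

To check, split a fresh batch into three tubes: one in the rack as usual, one in foil beside it, and one in foil with no NaOH. Compare them over a few hours.

1. If only the exposed tube clouds, it's light. Keep the stain covered while it dissolves as well.
2. If both tubes with NaOH cloud, you're probably overshooting the pH, which is easy when judging by color. A usual recipe is 37.5 mg in 5 mL of freshly boiled water, stirred for five minutes in the dark, followed by a few µL of 5 M NaOH and another five minutes of stirring. Add the base 1 µL at a time, stop at the first slight deepening, and filter at 0.22 µm. Check that your NaOH stock is the same strength as last year's.
3. If all three cloud, suspect the powder or water. Try fresh ultrapure water and new plasticware, since traces of phosphate precipitate uranyl salts, then borrow newer powder. Three years isn't necessarily too old if it stayed dry and dark, but replace it if it dissolves poorly.

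Once you have a good batch, snap freeze 100 to 200 µL aliquots in liquid nitrogen and store them dark at -80°C, where they keep for months. Thaw one when your grids and sample are ready, spin it for five minutes at top speed in a microfuge, and pipette from the top. If it clouds, put it in the uranium waste and thaw another, because refiltering leaves weaker stain that tends to precipitate again.

If you need grids before this is sorted, 1 to 2% uranyl acetate is much more stable, and its slightly coarser grain is fine for checking proteasome integrity and capping.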